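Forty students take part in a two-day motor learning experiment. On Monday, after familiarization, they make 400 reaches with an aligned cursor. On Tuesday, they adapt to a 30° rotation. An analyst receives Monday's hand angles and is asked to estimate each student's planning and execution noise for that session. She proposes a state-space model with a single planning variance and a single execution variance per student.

**1. Under what conditions would her proposal mislead?**

It can mislead when people are adapting to a perturbation. The fast learning state x_f becomes large, and its planning variance appears to follow s² + κ²x_f². A model with fixed variances then assigns too much scatter to execution and too little to planning, even when it reproduces the mean learning curve.

**2. Do those conditions hold for her data?**

They do not. She is analyzing Monday, when the cursor was aligned and no compensation was required. The fast state hovers near zero, so there is no surge in planning noise to misassign. Tuesday's rotation cannot affect reaches made the day before, and her constant variances are a reasonable choice.

**3. How should she proceed?**

She should fit the usual model, y = x + v and x_next = ax − by + w, with hand angle y measured from the target, retention a and error sensitivity b. She maximizes each student's Kalman likelihood, allowing v to affect both the reach and its correction. After routine residual checks, she reports Var(w) as planning variance and Var(v) as execution variance.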